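Crosslinking enzymes on zeolite is meant to keep them on the particles for repeated use. I read that a gentle treatment can leave them removable, even though they withstand routine washing. Activity then escapes into a releasing solution, and the particles merely look inactivated.

I also read about timing the rupture of bulges on antibiotic-treated bacteria. Slow flow can pull a bulge off its cell, whereupon it stops growing and lingers, probably exaggerating survival. The forces differ, but in both cases liquid breaks a connection that the measurement takes for granted.

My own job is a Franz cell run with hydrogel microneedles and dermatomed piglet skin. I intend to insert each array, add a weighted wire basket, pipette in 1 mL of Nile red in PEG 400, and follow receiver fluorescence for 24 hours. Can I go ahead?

My vulnerable connection is between needle and skin. Like a severed bulge, a dislodged array loses its supply: it needs skin water, as PEG 400 hardly swells it. Loose baskets can let needles out while still unswollen, so I could get blank replicates and underrate delivery.

I'll change the mounting first. A 0.5 mm ring around the array will leave swelling space. After pressing for 30 seconds, I'll lay a rigid open grid on the ring, clamp it into the cell, and add the dye last. At the end I'll verify that every array is swollen and embedded.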